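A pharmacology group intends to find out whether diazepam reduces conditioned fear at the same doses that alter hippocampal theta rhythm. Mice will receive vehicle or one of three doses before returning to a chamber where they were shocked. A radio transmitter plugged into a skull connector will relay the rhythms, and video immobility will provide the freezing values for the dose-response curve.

The curve is meaningful only if freezing can be distinguished from rest. Mice hindered by a transmitter, including adult males, lean it on the floor or wall with nose lowered or head tilted, and the two states look alike.

To learn whether this particular unit hinders them, first film three or four implanted, unconditioned, undrugged mice side-on, with and without it. If propping or immobility increases, test whether lighter or supported hardware removes the difference. Failing that, analyze only rhythms in the recorded mice, and build the freezing curve from a separate, identically dosed cohort without transmitters.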